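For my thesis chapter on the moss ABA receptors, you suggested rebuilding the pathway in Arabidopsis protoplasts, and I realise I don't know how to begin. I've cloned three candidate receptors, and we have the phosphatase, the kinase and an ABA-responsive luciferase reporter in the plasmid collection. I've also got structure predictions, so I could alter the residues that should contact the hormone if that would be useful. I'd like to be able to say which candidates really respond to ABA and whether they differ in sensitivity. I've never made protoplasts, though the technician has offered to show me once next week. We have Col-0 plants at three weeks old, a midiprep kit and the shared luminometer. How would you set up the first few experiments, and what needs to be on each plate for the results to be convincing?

Start with the reporter alone, using next week's lesson and the Yoo, Cho and Sheen (2007) protocol. Midiprep now and use unbolted plants.

- First, transfect 20,000 cells with 10 µg DNA, aiming for over 50% GFP-positive cells. Check induction after five hours with 10 µM ABA.
- Next, add kinase and titrate phosphatase until it just suppresses the endogenous ABA response.
- Then test each receptor with 0 and 0.01 to 30 µM ABA.

Every plate needs triplicates, solvent, reporter-only and no-receptor controls, a known Arabidopsis receptor, a cotransfected Renilla normaliser and equal total DNA. Compare EC50s across three independent preparations, blotting for receptor because abundance shifts apparent sensitivity. Save pocket mutants for confirmed responders, and check them without ABA, since some may be constitutively active.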